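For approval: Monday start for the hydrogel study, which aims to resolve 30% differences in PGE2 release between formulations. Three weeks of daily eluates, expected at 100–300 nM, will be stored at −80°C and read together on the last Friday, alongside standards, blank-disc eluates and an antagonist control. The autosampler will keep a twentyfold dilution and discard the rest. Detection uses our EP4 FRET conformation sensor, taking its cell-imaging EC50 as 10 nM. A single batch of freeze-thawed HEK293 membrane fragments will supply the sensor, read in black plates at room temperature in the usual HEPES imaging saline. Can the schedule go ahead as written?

A twentyfold dilution puts the eluates at 5–15 nM, which is ideal if the sensor's EC50 really is 10 nM in the plate. Even then, for a simple binding curve, a 30% concentration difference moves the signal by only about 6.5% of its full range. If the EC50 is tenfold off in either direction, that falls to about 2%, which could disappear into the noise of a small FRET change.

The 10 nM value comes from intact cells. Freeze-thawed fragments lose the membrane potential, ion gradients and cytosolic nucleotides, and the receptor's inner face is exposed to high-sodium saline. These changes can alter agonist affinity and receptor conformation, so using the usual imaging buffer does not preserve the usual conditions. Loss of GTP could favor tighter binding, while sodium exposure or loss of coupling partners could weaken it. Tighter binding could be handled by diluting further. Weaker binding would be much harder to rescue, because the concentrated eluate will have been discarded.

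Storage at −80°C should preserve PGE2 for three weeks, one membrane batch removes batch variation, and blank discs and the antagonist address interference and specificity. Yet those controls could all pass, and the standards could trace a clean curve, with every sample sitting near its foot. The last Friday is too late to learn that.

Approval for Monday should depend on one PGE2 standard curve run beforehand, using a thawed aliquot of the actual membranes under the planned plate conditions, with replicates spaced 30% apart across 5–15 nM. If those steps are resolved, proceed as written. If the responsive range has moved, reset the autosampler dilution to match before collecting anything. If no range resolves 30%, hold the start until another readout, such as a PGE2 immunoassay, is arranged.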